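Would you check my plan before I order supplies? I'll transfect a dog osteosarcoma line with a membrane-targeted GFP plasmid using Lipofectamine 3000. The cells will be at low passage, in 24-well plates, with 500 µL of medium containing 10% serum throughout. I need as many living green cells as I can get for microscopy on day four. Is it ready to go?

The first worry people usually raise is time spent without serum, and your cells will have none. My attention goes to the assumption that you can put something into a cell without the cell answering back. Foreign material sets off defensive programmes, and their effects are easily taken for the culture's normal limitations. Botanists see this in cotton, where the bacteria used to deliver a reporter gene also rouse the plant's wound response.

Your carrier is a lipid, and the response to look for is cell suicide. By day four the casualties could have been washed away, and you would simply think that this line transfects badly.

In sensitive human cancer lines given Lipofectamine 2000, caspase-dependent apoptosis accounts for much of the loss, and blocking it gives more survivors and a higher proportion of expressing cells. The evidence is narrow, and both your species and your reagent differ, so try one plate before committing.

Dissolve the pan-caspase inhibitor Q-VD-OPh at 50 mM in DMSO. Add 1 µL per well, for 100 µM, 20 minutes before the complexes, and leave it in. At 48 hours, compare triplicates with DMSO-only transfections and untransfected cells, pooling floating and attached cells to count viable green ones. If it helps, use it for the first 48 hours of the real run, then wash twice and continue in ordinary medium.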